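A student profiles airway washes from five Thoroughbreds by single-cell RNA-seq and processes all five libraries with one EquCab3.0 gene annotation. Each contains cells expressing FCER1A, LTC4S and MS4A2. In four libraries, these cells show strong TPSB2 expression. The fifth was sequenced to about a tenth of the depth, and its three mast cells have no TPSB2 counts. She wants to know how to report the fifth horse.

Report tryptase as undetected at low depth, and sequence the fifth library further if that horse's result matters.

Question 1. When would missing tryptase justify searching under a different gene name?

Answer. The search is warranted when independently identified mast cells lack the marker throughout data built on an imperfect annotation. Some horse annotation appears to list tryptase as RET. One would then examine surprising names among the cluster's strongest markers and establish their identity from the encoded proteins.

Question 2. Which observation removes that concern here?

Answer. TPSB2 is strongly detected in the mast cells of four libraries processed with the same annotation. A naming error belongs to the reference and would affect all five alike. It cannot move just one horse's counts to another symbol.

Question 3. How should she proceed?

Answer. She should do ordinary quality control, comparing molecules and genes detected per cell and checking sequencing saturation. Three thinly sampled cells say little about expression, so dropout is the reasonable working explanation. She should keep the gene labels and avoid claiming that this horse lacks tryptase.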